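A microbiologist who stains bacterial films and dissolves the dye in ethanol naturally assumes that the liquid's colour represents all the staining. Yet treated films can hold back more dye than controls, hiding a real increase. Whenever a recovery step leaves material behind unevenly, what it delivers gives a distorted picture.

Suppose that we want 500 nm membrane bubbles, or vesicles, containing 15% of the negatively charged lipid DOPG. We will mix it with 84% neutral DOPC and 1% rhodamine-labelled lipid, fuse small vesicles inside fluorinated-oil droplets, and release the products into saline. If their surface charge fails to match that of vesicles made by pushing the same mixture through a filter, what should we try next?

Look first at what gets left behind. The spent oil corresponds to the stained film, and the released vesicles to the ethanol, the only part anyone examines. Remaking the same mixture more carefully would simply repeat any uneven recovery.

The analogy cannot tell us which lipid is favoured. As it happens, DOPC and the label are retained about a third as well as DOPG, probably escaping into the oil. Vesicles called "15% DOPG" therefore hold roughly 35%, and are more negative than intended.

A second extraction helps the microbiologist, but would not repair our vesicles, so we must change the input. Measure each lipid before and after a pilot run by liquid chromatography and mass spectrometry, divide each target fraction by its relative retention, and rescale to 100%. That suggests about 5.5% DOPG. Because this correction is untested, try 4%, 6% and 9%, and measure the finished composition of each.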